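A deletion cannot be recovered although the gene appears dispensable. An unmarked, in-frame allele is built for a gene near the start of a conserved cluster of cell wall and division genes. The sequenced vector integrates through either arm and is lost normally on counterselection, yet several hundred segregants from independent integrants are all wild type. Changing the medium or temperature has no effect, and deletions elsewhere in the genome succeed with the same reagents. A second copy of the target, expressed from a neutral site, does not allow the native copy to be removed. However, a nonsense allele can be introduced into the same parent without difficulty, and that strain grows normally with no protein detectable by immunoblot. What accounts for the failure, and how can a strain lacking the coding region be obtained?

The deletion most likely removes a cis-acting element needed to express essential downstream genes, probably a promoter inside the coding region. In the division and cell wall cluster, the dispensable genes mraZ and rsmH (mraW) typically precede essential ones such as ftsL and ftsI.

The nonsense mutant shows that the protein is dispensable while leaving the DNA almost intact. An ectopic copy cannot rescue the deletion because it does nothing for the neighbours. Keeping the reading frame avoids translational polarity, but does not preserve an internal promoter, an RNA stability element or an overlapping ribosome binding site. Segregants that resolve to the deletion therefore die, leaving only wild type.

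To obtain the strain:

1. Check the deletion boundary. If it removes the next gene's ribosome binding site or start codon, retaining the last 30 to 60 bases may be enough.
2. Locate the element using existing transcription start data or 5′ RACE, then test fragments in a promoterless reporter. Smaller in-frame deletions can show which segment is indispensable.
3. Replace the coding region with that segment, or with a characterised promoter of similar strength facing downstream, keeping the next gene's ribosome binding site. If you skip the mapping, use a tunable promoter and counterselect at several inducer concentrations, since excess division proteins can also be harmful.
4. If a marker is acceptable, a quicker option is to put a resistance cassette such as aacC1 between the existing arms, facing the same way as the operon, with its own promoter and no terminator. That promoter may sustain the downstream genes, though its strength may not suit this locus. Counterselect with the antibiotic present and confirm loss of the vector, since single crossovers are also resistant. Leave the cassette in, because excising it removes the promoter.
5. For a completely clean deletion, first express the affected downstream genes from a neutral site, then repeat the original exchange. Start with the nearest essential genes and extend the fragment if necessary, because the transcript may cover much of the cluster.
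6. Confirm the deletion by sequencing across the locus, and compare downstream expression and cell length with the parent. Filamentation or enlarged cells would suggest that expression is still wrong.

Recovering the deletion only when downstream expression is restored would confirm the explanation. For studying loss of the protein alone, the nonsense strain is already the cleaner tool.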